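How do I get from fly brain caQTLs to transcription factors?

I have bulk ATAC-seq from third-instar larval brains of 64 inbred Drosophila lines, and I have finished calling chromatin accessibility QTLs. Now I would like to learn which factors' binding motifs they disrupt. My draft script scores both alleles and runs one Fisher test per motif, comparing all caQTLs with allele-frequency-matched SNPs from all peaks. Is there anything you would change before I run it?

I would repeat the test inside each cell type's accessible regions. Larval brains contain neuroblasts, neurons and glia. Your script favors factors shared by them all, while a glial factor gets buried under unrelated caQTLs and inactive motif matches, however well you match frequencies.

Get a single-cell ATAC dataset of third-instar brains from any strain. Topic modeling, which groups co-accessible regions, handles the continuous differentiation well. Threshold each topic's region probabilities, confirm that the regions are open in the expected cells, drop batch topics, and keep broadly open sets separate.

For each set, filter **both** the caQTLs and the tested, non-associated SNPs to its regions. Filtering only caQTLs would flag glial motifs merely because glial enhancers contain many of them. Rerun your Fisher tests and correct over every motif and set pair. Avoid steep count filters, since a real hit may rest on a few dozen caQTLs.

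Keep the pooled run for broad factors. This approach has had little benchmarking, so check new hits against where the candidate factors are expressed.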